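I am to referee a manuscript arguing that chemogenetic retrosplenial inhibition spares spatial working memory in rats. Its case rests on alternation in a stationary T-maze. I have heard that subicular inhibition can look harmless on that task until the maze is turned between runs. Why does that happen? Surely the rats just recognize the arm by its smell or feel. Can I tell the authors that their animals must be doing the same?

I should request rotated trials without asserting a mechanism. Rotation does expose an otherwise missed subicular deficit. Reliance on arm cues is the best guess, but greater difficulty could produce that pattern too, and retrosplenial cortex might behave differently.

The authors should pretrain both virus groups, then interleave stationary sessions with sessions using unpredictable 90° or 180° turns between sample and choice. Delays should match, with start and goal defined by the room. Rotation merits keeping if controls remain well above chance and the deficit grows. I will recommend revision with this experiment.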